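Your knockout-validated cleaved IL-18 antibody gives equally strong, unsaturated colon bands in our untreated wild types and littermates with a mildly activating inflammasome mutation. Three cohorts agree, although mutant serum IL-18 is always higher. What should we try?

I would compare the genotypes germ-free. Commensals induce enough intestinal IL-18 to hide a mild mutation, even between littermates. Without them, the wild-type background nearly disappears while mutation-driven cleavage can persist. Masking is unproven in your line, but the serum result justifies testing it.

Have a gnotobiotic facility rederive and intercross heterozygotes, allowing several months. Blot whole colon and ileum from matched littermates alongside both genotypes in standard housing, since your mutation might instead need microbes. Look for much less IL-18 in germ-free wild types and a larger genotype difference in the cleaved band.

Meanwhile, try colon explants, since cleaved IL-18 leaves the cell. Take matched pieces from about six littermates per genotype, open and wash them, and culture two or three pieces per mouse separately in 0.5 ml of medium with antibiotics at 37°C. Sample at about 4 hours and again overnight, favoring the early sample because dying epithelium leaks precursor. Spin the supernatants, assay by ELISA and normalize to tissue weight. If your ELISA also sees precursor, confirm by blotting concentrated, serum-free supernatant for cleaved IL-18.

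Higher release from mutant explants would support the colon as a source, but equal release could reflect the same microbial background. I would also consider these possibilities:

- The extra IL-18 may come from another organ. Collect small intestine, liver and spleen for blots or explants, prioritizing tissues that express your sensor.
- A small responding population may be hidden in whole colon. Blot epithelium and lamina propria separately, though epithelium may show only precursor. Work quickly, since isolation itself can trigger processing.
- The mutation may lower the activation threshold. Try a dose range of the appropriate trigger on organoids or macrophages, but don't rely on this, as stimulation can raise IL-18 equally in both genotypes.

Freeze serum from each animal too, so you can pair it with the tissue results and measure IL-18 binding protein, which affects how much of the increase is active.

If the source remains unclear, reciprocal bone marrow chimeras will distinguish blood-derived from radioresistant cells. Report your existing blots as unchanged under standard housing, without ruling out a colonic effect. I see no reason to change antibody.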